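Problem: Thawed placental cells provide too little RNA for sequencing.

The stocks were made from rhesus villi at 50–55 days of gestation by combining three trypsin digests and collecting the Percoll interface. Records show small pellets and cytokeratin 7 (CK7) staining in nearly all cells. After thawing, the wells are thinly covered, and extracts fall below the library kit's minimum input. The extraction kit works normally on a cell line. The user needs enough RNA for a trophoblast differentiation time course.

Likely cause: The bank was made from digests collected too early. The first three rounds tend to release debris and a few cells that attach and freeze badly. Abundant, robust trophoblasts can arrive in rounds 4–8. Switching to a low-input kit could leave you sequencing a mixture, because about half the early cells may be an unidentified population positive for both CK7 and vimentin.

Confirmation: Stain a thawed well for both markers. Widespread double labeling supports rebuilding the bank.

Remedy:

1. Start with fresh villi, minced and washed, and digest at 37 °C throughout.
2. Give them 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both without shaking, then 30 minutes in 0.2% with shaking. Reserve these three supernatants for comparison only.
3. Repeat the 30-minute digestion five times. After each, let the tissue sink, draw off the liquid and supplement it to 10% serum.
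4. Pellet these five harvests, combine them, and strain through gauze and nylon mesh.
5. Separate on a 30%/65% Percoll step gradient for 20 minutes, then wash the interface cells. Process the comparison pool on its own gradient.
6. Plate a sample of each pool on collagen, and bank the late cells in 10% DMSO.
7. After 24 hours, co-stain CK7, vimentin and nuclei, and count 100–200 cells per field. Accept the stock if 100 × (CK7-positive cells − double-positive cells) / total nuclei is at least 90.
8. Thaw one vial and measure attachment and RNA yield before sizing the time course.

Cautions: Do not shorten the series merely for fear of fibroblasts, which are usually scarce after Percoll and plating. Stop for a real fall in yield or rise in vimentin-only cells. The boundary between rounds 3 and 4 is not firmly established, so assess all eight individually when changing the trypsin lot or timing.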